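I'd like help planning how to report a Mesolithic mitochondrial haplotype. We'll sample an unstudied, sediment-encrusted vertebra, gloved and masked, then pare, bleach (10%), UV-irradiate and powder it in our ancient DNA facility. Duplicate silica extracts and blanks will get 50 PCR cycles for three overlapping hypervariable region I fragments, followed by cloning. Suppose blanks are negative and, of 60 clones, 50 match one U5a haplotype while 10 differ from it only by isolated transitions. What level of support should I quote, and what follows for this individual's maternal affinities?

Let's ask what PCR and cloning rely on. With fresh tissue, we have abundant, intact templates that overwhelmingly belong to the donor. Mesolithic bone may offer only a few damaged molecules, so we need to check both whose DNA we have and how faithfully we read it.

Could a handler's DNA win out? Fifty cycles can amplify a few molecules, vertebrae are porous, and blanks cannot reveal contamination within the bone. However, that danger is greatest in specimens washed and handled for decades. Ours is unstudied, still encrusted, sampled with protection, then pared, bleached and irradiated. A contaminant would have to survive all that and dominate three fragments in both extracts without a second lineage appearing. That is unlikely here, and typing the handlers is a cheap further check.

Do the ten variant clones weaken the call? A second contributor should give recurring, linked differences. Isolated transitions are what we expect from cytosine deamination, particularly C-to-T and G-to-A changes, plus polymerase error. Damage copied from a single starting template could dominate one PCR, but would hardly recur at the same site in independent extracts. Equally, clones from one PCR are not independent molecules, so 50 out of 60 is not a probability of authenticity.

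We can therefore report a well-supported U5a consensus, with 50 of 60 clones (83%) identical to it and the other ten differing only by isolated transitions consistent with damage or copying error. We should give counts by fragment and extract, show that the defining positions replicate, and state that blanks were negative. This individual most likely belonged to maternal lineage U5a, which fits the prevalence of U5 among European hunter-gatherers. Hypervariable region I gives limited subclade resolution, and one maternal line cannot establish overall ancestry or close kinship with other carriers.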